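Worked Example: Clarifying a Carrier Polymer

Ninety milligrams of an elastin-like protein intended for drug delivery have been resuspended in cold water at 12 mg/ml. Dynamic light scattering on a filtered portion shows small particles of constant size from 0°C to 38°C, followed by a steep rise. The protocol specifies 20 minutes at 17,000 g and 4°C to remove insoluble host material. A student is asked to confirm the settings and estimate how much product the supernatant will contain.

The temperature at which particle size starts to rise marks the onset of aggregation, and an ordinary clearing spin sediments very little unaggregated protein. Spin duration becomes a concern when a hydrophobic elastin-like protein begins aggregating near the temperature of the centrifuge. Most of such a protein can remain in the supernatant, but losses grow with time, so a brief spin is preferred.

Here the onset, measured at the working concentration, lies more than 30 degrees above the spin temperature. Even a rotor that warms slightly leaves the protein fully dissolved. Shortening the run would save almost no product and might leave debris behind.

The student should therefore use the specified 20 minutes at 4°C and keep the supernatant. It should contain close to 90 mg, less whatever remains in the liquid wetting the pellet. Multiplying the recovered volume by 12 mg/ml gives a reasonable estimate. The protein can then be taken above its transition and collected by warm centrifugation in the normal way.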